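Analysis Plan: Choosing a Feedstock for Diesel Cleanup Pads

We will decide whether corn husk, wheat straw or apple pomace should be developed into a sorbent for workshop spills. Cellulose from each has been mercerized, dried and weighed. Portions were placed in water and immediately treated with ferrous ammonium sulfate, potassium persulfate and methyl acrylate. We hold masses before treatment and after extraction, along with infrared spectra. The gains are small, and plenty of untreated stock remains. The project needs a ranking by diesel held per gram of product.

The natural first move is to measure diesel uptake on the existing products and choose the highest. That could discard a good feedstock, because all three entered the reaction without time to reswell. Drying probably closes cellulose pores, leaving grafting near zero. Lightly grafted fiber may hold almost no diesel, while heavily grafted fiber can hold a few times its weight. We will therefore settle swelling before ranking anything.

1. For each feedstock, we will stir replicate 0.5 g portions slowly in 100 mL of room-temperature water for 24 hours, with unsoaked portions as controls. Support for this duration is thin, so we will extend it until each material's grafting reaches a plateau.
2. Each portion will react in its own water, under air, in a flask with a condenser in a fume hood. At 40 °C we will add equimolar iron salt and persulfate, initially a few millimolar, and stir for 10–15 minutes.
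3. Distilled monomer will be added slowly to 0.24 mol/L, followed by two hours at 55–65 °C.
4. Products will be washed with water, Soxhlet-extracted with acetone for 72 hours, and dried. Acceptance requires no further loss on a second extraction and a stronger 1735 cm⁻¹ band than in the matching mercerized stock.
5. We will compute percent grafting as 100 × (final dry mass − initial dry mass) / initial dry mass, aiming for roughly 90%.
6. If soaked material grafts poorly, we will examine temperature, persulfate, time and water volume. Nitrogen comes last because air is tolerated in this apparatus, and iron will stay equimolar.
7. We will then measure grams of diesel retained per gram of dry product, using identical immersion and draining times.

The ranking will use only products from the plateau, with grafting and replicate spread reported beside uptake. No feedstock will be rejected on its unsoaked performance.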